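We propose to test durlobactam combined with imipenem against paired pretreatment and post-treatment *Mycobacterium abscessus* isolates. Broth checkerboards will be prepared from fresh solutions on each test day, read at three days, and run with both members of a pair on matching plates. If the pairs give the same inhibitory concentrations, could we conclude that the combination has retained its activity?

Imipenem decay is the familiar objection, but fresh solutions and matching plates make it comparable within each pair.

My reservation is that a general claim would come from a single culture condition. Bacteria can acquire resistance that shows in one kind of culture and not in another, so equal results need not mean equal susceptibility.

With durlobactam alone, PonA1 loss raises the agar MIC more than sixteenfold and the broth MIC twofold at most. The mechanism is unexplained, and whether the combination behaves similarly is unknown. If it does, your checkerboards would give false reassurance.

Matching results would therefore support only "no change detected in broth". Add agar dilution on 7H10, with durlobactam from 1 to at least 128 mg/L, both alone and with a fixed subinhibitory imipenem concentration. Include imipenem-only and drug-free wells and a susceptible reference. Spot each pair together and read at five days. A reproducible rise of fourfold or more on the combination agar would indicate a loss of activity that the broth had missed.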